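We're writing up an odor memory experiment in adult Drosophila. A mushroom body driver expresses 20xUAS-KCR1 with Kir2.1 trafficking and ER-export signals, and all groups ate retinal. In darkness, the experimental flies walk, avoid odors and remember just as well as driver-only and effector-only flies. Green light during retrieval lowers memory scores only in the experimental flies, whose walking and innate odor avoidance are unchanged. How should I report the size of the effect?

Use the ordinary comparison of lit and unlit flies, and keep your current line.

That comparison becomes misleading when a strongly expressed opsin disrupts behavior before activation. Aion with these signals can do so at 20xUAS, which is why it is best started at 5xUAS. An abnormal baseline with any opsin would mean excluding stray light and then reducing expression. Your retinal-fed flies, however, match both genetic controls in darkness, so there is no such deficit to correct. The validated 20xUAS lines are also the right starting point for KCR1.

Treat each independently obtained memory score as one replicate. For each genotype, subtract the mean unlit score from the mean lit score and give a 95% confidence interval. Then fit a model containing genotype, light and their interaction, and contrast the experimental light effect with that of each control. Plot all six groups so that readers can see the matching baselines.

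You can report the extra decline in the experimental flies as the effect of inhibiting these neurons during retrieval.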